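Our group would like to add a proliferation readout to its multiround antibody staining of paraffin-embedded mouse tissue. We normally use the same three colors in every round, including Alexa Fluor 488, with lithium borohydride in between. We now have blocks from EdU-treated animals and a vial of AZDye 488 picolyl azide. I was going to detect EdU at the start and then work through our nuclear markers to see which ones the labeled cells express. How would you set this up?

Design the panel around one rule: the click uses up your green channel for the rest of the run. You are used to Alexa Fluor 488 disappearing between rounds, but AZDye 488 clicked onto EdU keeps shining after repeated borohydride exposure. With your proposed order, the labeled cells would seem to express every later green nuclear marker.

1. Sort your antibodies into those that need green and those that can move. If all can move to spectrally distinct channels, you may click at the start.
2. Otherwise, finish all the green antibodies before clicking. Follow each round with lithium borohydride (1 mg/mL, 15 minutes), and establish that green is empty after the last one. Prior bleaching has no noticeable cost to the click reaction.
3. Prepare PBS containing picolyl azide dye at 0.2 µM, copper sulfate at 0.8 mM and ascorbic acid at 1 mg/mL, and leave it on the tissue for 30 minutes. Resist increasing the azide to 2–10 µM, which adds background.
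4. Use only your other two colors from then on.
5. Include Vybrant DyeCycle Violet in the first round and register everything to it. Like EdU, it needs staining only once.
6. Between each bleach and the next stain, collect an image with the upcoming acquisition settings. Work out what remains as (post-bleach intensity − background) / (pre-bleach intensity − background), taking both measurements at identical settings.
7. Run an adjacent section in parallel, omitting the later antibody. Estimate the false-positive rate by dividing the EdU-positive nuclei that exceed that marker's threshold by all EdU-positive nuclei.

If any slides have already had a green marker after the click, their double positives are uninterpretable unless controls show that EdU was removed. Redo that marker in another color, ideally on an adjacent section.

The support for this persistence is qualitative, and the mechanism is unknown. Use step 6 to test any other azide, tissue preparation or bleach.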